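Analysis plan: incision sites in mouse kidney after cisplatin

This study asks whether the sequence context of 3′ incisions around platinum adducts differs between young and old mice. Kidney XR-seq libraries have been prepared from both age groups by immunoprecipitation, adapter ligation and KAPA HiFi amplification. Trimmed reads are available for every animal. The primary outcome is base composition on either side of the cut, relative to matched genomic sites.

Read ends will be screened before they are counted as incisions. Unligated fragments can amplify through priming on insert bases resembling the start of the 3′ adapter. Trimming then strips those bases, so a direct comparison could mistake differences in library preparation for an age-dependent motif.

After mismatch-tolerant alignment, we will extract the three reference bases immediately downstream of each read on its own strand. For each animal and read length, we will divide the proportion matching the adapter's first three bases by the product of the corresponding background base frequencies.

If enrichment appears and is strongest among short reads, matching reads will be excluded at all lengths in both groups, along with matching control sites. Otherwise, no filter will be applied. We will neither rely on a size threshold, since genuine and shortened reads overlap, nor reconstruct unknown ends.

Reads matching only two adapter bases will be inspected and retained, with related motifs reported as suspect. Cytosine deamination does not mark cisplatin adducts, so it cannot validate this filtering.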